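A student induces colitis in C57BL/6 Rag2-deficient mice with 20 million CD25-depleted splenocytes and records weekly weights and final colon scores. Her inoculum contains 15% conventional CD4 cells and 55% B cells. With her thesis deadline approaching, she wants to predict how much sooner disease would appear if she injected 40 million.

Start with what generates a colon score. Inflammation reflects the balance between effectors and regulatory T cells (Tregs) weeks after injection. The starting ratio would predict that balance if populations grew alike at every dose. However, Tregs are rebuilt in the host, partly from conventional cells, and success depends on absolute numbers.

For N viable cells and subset fraction f, the dose is n = N × f. Taking a ratio cancels N, discarding the very quantity she is changing.

Protection requires three conditions together:

1. Conventional CD4 cells must be plentiful, at roughly 6 million.
2. B cells must support converted Tregs, and 10 million suffice.
3. CD25−Foxp3+ cells must remain, and about 1% of CD4 cells suffices.

Her usual dose supplies 11 million B cells, and CD25 depletion spares CD25−Foxp3+ cells. Only the first condition fails. Doubling raises conventional cells from 3 to 6 million, so it may prevent colitis altogether.

She should therefore keep N = 3 million ÷ 0.15 = 20 million. The boundary is poorly mapped, so any new dose needs a pilot beside this one, with day 28 histology.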